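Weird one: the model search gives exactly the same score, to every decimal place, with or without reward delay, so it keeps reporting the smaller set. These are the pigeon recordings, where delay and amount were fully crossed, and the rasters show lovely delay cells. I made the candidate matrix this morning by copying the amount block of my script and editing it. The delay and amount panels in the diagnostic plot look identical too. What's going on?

Almost certainly your delay column still contains amount. The copied block probably has one name or column index left unedited, which would explain the identical panels. A duplicate gives the search nothing new to match, so the scores tie and it keeps the smaller set. With a fully crossed design the two should be uncorrelated, and even a useless variable would usually move the last few decimals.

To confirm it, print the two columns from the matrix that actually enters the search, next to the condition labels, and correlate them. You should get about zero with balanced conditions, and I expect you'll get 1. Then read the copied block for a leftover reference to amount, especially on the right-hand side of assignments, in the loop that averages over conditions, and in the normalisation line. It's easy to build delay correctly and then overwrite it with z-scored amount, or to append the old temporary variable under the new label.

If the block looks right, restart the session and rebuild everything, in case the search is loading a stale matrix. If the columns still match, cross-tabulate delay against amount in the trial table, because both may have been read from the same field. If the columns turn out to differ, look downstream for a name-to-column lookup shared by the search and the plot.

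Once it's fixed, simulate a few dozen pure delay cells straight from the raw trial log and check that the search picks delay. Then rerun the whole search, since any comparison involving that column is invalid. Should your real delay cells still be missed, check that the analysis window covers the period where the rasters separate, and try log or hyperbolically discounted delay, as tuning needn't be linear in seconds.

It's worth building every candidate with one function that takes the variable name, and adding an assertion that no two columns have an absolute correlation above 0.99. That will catch the next slip immediately.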